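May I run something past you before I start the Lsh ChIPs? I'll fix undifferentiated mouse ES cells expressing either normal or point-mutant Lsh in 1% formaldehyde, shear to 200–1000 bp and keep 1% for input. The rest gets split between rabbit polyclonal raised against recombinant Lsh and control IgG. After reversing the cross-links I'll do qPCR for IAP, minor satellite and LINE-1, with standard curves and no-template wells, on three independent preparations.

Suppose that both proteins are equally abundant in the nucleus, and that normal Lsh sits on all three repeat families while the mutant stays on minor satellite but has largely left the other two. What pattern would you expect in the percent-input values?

Percent input measures the fraction of each repeat family recovered. Copy number appears in both the precipitate and the input, so it cancels, provided the input is diluted into the standard curve's range and corrected for the 1% sample and the subsequent split. Abundant repeats will give early Cq values even with IgG, so enrichment must be judged against that background.

One possible concern is that the mutation weakens antibody recognition and mimics lost binding. A polyclonal against recombinant Lsh should recognise several epitopes, making a large effect from one substitution unlikely. Such an effect would also lower recovery at all three families, so retained minor satellite signal provides an internal check.

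Another is that fragments up to 1 kb could carry IAP or LINE-1 sequence along with bound satellite. Minor satellite lies in long centromeric arrays, however, whereas most IAP and LINE-1 copies are dispersed along the chromosome arms. Junction fragments are far too rare to conceal a substantial loss.

The values should therefore follow the supposed occupancy. Normal Lsh should give percent input clearly above IgG at IAP, LINE-1 and minor satellite. The mutant should give roughly the normal value at minor satellite, but markedly lower values at IAP and LINE-1, approaching IgG with perhaps a small residual signal. IgG should be low and similar in both lines. Absolute recoveries need not match across families, so the informative comparison is normal against mutant within each one.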